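Precipitating a newly translated protein and unfolding it in urea is meant to speed its import into isolated mitochondria. For strongly targeted proteins it can lower import instead, probably by removing helpers picked up from the cell extract. A step chosen for one purpose can also dislodge loosely attached partners.

**Worked case**

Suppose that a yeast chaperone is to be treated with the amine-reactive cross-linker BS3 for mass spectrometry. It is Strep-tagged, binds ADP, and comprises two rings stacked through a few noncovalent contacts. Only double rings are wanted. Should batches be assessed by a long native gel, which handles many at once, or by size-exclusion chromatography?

The rings, like the helpers, are loosely attached, and could be parted by modification followed by electrophoresis. Good batches would then look broken. Unlike urea treatment, however, the gel affects only the aliquot tested, so the batch may need no rescue.

The related reagent DSSO can make complexes split on native gels though assembled in solution, possibly by weakening contacts that it fails to bridge. With BS3 this is a suspicion, which chromatography should settle. Compare quenched and untreated protein at similar concentrations in physiological buffer, resolving single, double and quadruple rings. Digest the peak matching intact control, even if links between rings are scarce. Should the control itself dissociate, use another solution measurement at the working concentration.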